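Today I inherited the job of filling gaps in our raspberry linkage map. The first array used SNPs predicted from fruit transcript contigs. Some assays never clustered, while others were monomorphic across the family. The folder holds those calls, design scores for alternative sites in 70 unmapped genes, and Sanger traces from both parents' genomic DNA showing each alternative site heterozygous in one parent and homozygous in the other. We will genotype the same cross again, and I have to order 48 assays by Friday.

My first thought is whether the earlier outcome should affect a gene's rank. It does when the replacement rests on the same transcript alignment as the original. A monomorphic result then suggests bad reads or a rare haplotype, which could account for the replacement too. An assay failure usually says little beyond the bases under its oligos. With only transcript evidence, I would put the monomorphic genes at the bottom.

But I have the parents' traces. Every candidate has been seen directly in genomic DNA, heterozygous in one parent of this very cross, so it should segregate about 1:1 in the seedlings. Whatever misled the first prediction has no bearing on that. Ordinary selection on assay quality is right, and I will proceed as follows.

1. I will check the old calls and the traces for signs of duplicated loci, setting aside any gene that seems to amplify as two copies.

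2. I will keep the remaining genes in one pool, whether their first assay failed or was monomorphic.

3. I will use the genomic sequence to keep introns and neighbouring variants from disrupting the new designs. Where an assay failed before, I will stay off its oligo sites.

4. I will choose the best-scoring site in each gene, sort the genes by that score and order the top 48.

5. I will forecast the marker count as 48 multiplied by assay success multiplied by the fraction of working assays that segregate. That last fraction should be close to one, so our usual technical success rate sets the expectation.

6. I will run both parents alongside the seedlings, confirm that their calls match the traces and check segregation ratios before mapping.

There is no need to budget extra assays for the formerly monomorphic genes. I can start on the flanking sequences this afternoon.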